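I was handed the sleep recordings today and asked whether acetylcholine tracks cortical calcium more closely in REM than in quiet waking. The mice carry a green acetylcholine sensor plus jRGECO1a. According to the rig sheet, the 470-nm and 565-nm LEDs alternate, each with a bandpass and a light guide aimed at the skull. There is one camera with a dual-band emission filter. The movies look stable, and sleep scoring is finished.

My instinct is to correct only red into green, but that emission filter passes green during the red frames too. Could anything excite it then? Yes, a phosphor-converted 565-nm LED also emits around 425 nm, and the bandpass may not block there. That could inflate my correlations by an amount I can't guess.

I'll mount a 450-nm longpass on that LED and compare a green-only mouse before and after. If the red frames lose more than normal transmission explains, I'll request new recordings with it fitted. Unmixing and the REM comparison must wait.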